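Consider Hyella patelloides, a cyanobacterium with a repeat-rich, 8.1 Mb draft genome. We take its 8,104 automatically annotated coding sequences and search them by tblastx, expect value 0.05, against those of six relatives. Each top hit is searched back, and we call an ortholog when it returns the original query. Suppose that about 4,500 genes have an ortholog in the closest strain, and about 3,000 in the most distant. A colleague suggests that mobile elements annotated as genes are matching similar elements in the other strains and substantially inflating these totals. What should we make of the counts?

Transposases and similar genes can certainly match between strains without being true orthologs, and a repeat-rich genome may contain hundreds. The reciprocal step, however, limits their contribution. If fifty near-identical Hyella copies all hit one element in a relative, the return search selects only one. Diverged families may yield several pairs, but the total tends to follow the number of shared families and subfamilies.

Inflating the counts by even 10% would require roughly 300 to 450 such reciprocal pairs. A few dozen shared families contributing one to several each would give, as a rough estimate, tens to perhaps a hundred or so. That is a few percent of either total and far below the 1,500-gene difference.

The permissive expect value could admit some weak matches, but reciprocity removes many of these too. The method also misses real relationships among recently duplicated genes, so its errors run in both directions.

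The counts therefore stand as reasonable approximations: about 56% of Hyella's coding sequences have a putative ortholog in the closest strain and 37% in the most distant. Substantial inflation by mobile elements is unlikely. Repeats are more likely to swell the 8,104 denominator and the apparently unshared fraction.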